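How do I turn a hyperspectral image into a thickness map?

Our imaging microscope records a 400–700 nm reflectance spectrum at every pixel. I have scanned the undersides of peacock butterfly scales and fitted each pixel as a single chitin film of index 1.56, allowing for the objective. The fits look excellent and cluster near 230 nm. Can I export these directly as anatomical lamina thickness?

Calibrate against sections first. Cut scanned scales spanning several thicknesses, measure them edge-on, and average fitted minus sectioned thickness. Validate that offset on scales you held back, then subtract it from your map.

Lamina spectra commonly sit 40–80 nm redward of section-based calculations while keeping their shape, so even excellent fits can overestimate thickness by 20–25 nm. Your 230 nm probably means 205–210 nm. Correcting for tilt or metal coating won't close the gap. Experience differs among labs, so let your own pairs decide the final correction.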